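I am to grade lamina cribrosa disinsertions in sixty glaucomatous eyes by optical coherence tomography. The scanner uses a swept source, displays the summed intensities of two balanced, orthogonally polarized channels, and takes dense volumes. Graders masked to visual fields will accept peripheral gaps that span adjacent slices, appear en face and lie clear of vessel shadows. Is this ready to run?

Expectation bias is the usual objection, but the graders won't see the fields.

I notice that the confirming views all come from one recording, and a flaw in a recording appears however it is sliced. In conventional scans, birefringent sclera shifts light out of the detected polarization, and intact tissue can then resemble a disinsertion in every view.

That requires a detector that loses the shifted light. Ours collects both components and adds their intensities, so what leaves one channel is counted in the other. These images are already polarization-independent.

I'll approve the protocol as written. We will grade the displayed volumes, exclude shadows, and report qualifying gaps as structural defects, with the detection scheme stated in the methods.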